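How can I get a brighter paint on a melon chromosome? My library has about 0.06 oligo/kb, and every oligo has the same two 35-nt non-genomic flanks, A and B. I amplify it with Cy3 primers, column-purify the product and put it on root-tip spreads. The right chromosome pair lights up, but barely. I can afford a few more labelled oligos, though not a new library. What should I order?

**Best answer:** A quick order of one secondary oligo per flank would leave half your binding sites empty. Both PCR strands bind the chromosome, so you need four secondaries: A, B and both reverse complements. Omit the 2 nt bordering the genomic segment and put Cy3 on both ends. Denature all four with the probe and hybridize together. They can pair in solution, but the extra sites outweigh that loss, raising the ceiling from three dyes per strand to five. Evidence across species is thin, so compare two and four at identical exposure.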